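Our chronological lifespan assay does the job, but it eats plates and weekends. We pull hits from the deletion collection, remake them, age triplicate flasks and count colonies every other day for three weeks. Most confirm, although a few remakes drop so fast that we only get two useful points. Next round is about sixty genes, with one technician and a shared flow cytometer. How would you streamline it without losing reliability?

I'd switch to propidium iodide staining on the cytometer's plate loader, if it has one, and keep colony counts for the final hits. Since most hits confirm, rank the sixty collection strains first and remake only those you would pursue.

Age three independent cultures per strain in deep-well plates, using about 0.5 mL per 2 mL well, breathable seals and fast, humidified shaking. Run two batches of thirty, with randomized positions, water in the edge wells, and wild type and known short-lived and long-lived controls on every plate. Aeration changes lifespan, so first compare about six familiar strains against your flasks.

Sample Monday, Wednesday and Friday, dilute into PBS with about 5 µg/mL dye, stain for 15 minutes and collect 10,000 events, gating with live and heat-killed cells. Compare areas under the survival curves. Dye exclusion overestimates the ability to regrow, so spot dilutions weekly as a check.

Inoculate on Friday so that day 3 falls on Monday. Give fast-dying strains a separate Monday start and daily readings from day 1, since they may be dying before your usual baseline. If a remake dies much faster than its collection counterpart, suspect a suppressor in the latter.

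If cytometer access is tight or tube-only, use outgrowth curves in a plate reader, calculating survival from the delay in regrowth.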